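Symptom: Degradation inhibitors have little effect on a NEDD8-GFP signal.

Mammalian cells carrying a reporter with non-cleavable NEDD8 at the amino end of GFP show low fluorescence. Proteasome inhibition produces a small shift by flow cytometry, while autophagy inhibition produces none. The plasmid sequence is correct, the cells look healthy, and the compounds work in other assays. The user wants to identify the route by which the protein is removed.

Likely cause: If the domains are joined directly, the fusion is probably almost nonfluorescent. Protein can then build up unseen, and an entire pathway can appear irrelevant. The faint signal may come mostly from traces of cleaved GFP. Faulty folding or chromophore maturation is suspected but unproven. Bright bacteria or a working ubiquitin-GFP offer no reassurance.

Remedy: The first step matters most, and the others establish whether it worked.

1. Insert a spacer between NEDD8 and GFP. Eight residues can restore fluorescence without sacrificing rapid degradation. Try two candidates if possible, and do not omit the spacer to avoid a lysine.

2. Make sure precursor glycines 76 through 78 are changed to alanine, which prevents most cleavage. Probe for GFP with and without inhibitors. The fusion runs near 36 kDa and free GFP near 28 kDa, but an intact fusion can still be dark.

3. Drive accumulation in the cells you intend to use, since low abundance and low brightness look alike. Apply the ubiquitin E1 inhibitor MLN7243 at 10 µM for two to three hours. Expect a weaker rise in protein, around two- to threefold, from blocking only the proteasome or autophagy.

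4. Split treated and untreated samples between cytometry and a blot within its linear range. Calculate brightness = (treated mean fluorescence − untreated mean fluorescence) / (treated band intensity − untreated band intensity). Do the same for a destabilized GFP known to fluoresce, using the same blot. If your reporter is severalfold dimmer, change the spacer or measure by blotting.

5. Follow a cycloheximide chase by blot to establish that the new fusion is still short-lived. A half-life of roughly half an hour is a useful guide.

6. Blot whenever flow shows no response, particularly with autophagy inhibitors. The spaced reporter's fluorescence response is established only for E1 inhibition.

Limits: Evidence for the repair covers just one spacer with EGFP in one mouse line, so repeat the brightness calculation whenever the junction, fluorophore or host changes. If recloning is impractical, the direct fusion remains usable on blots.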